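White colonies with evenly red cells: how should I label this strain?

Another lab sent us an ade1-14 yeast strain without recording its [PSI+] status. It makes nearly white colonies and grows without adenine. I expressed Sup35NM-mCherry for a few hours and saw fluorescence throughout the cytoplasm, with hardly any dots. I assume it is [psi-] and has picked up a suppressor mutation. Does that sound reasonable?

It could easily be [PSI+]. Your images are what that fusion usually gives even when the prion is present. The favoured explanation, though unproven, is that cells clip the protein and fill with soluble fragments that remain red.

Leave the label open and repeat with Sup35NM-GFP or Sup35NM-TagRFP-T. Give the same plasmid to an established [PSI+] strain and a [psi-][pin-] strain, and induce all three with 50 µM copper sulfate. Image as soon as the positive has distinct dots, then compare the proportion of dotted cells across the three. Keep rings and rods out of that count, because they point to newly forming aggregates. A lack of dots in your strain means something only if the positive has them.

Your marker also gives you an independent answer. Passage the strain three times on 4 mM guanidine hydrochloride, then restreak without the drug. If the colonies are now red and need adenine, that supports [PSI+] in the original. Suppression caused by a chromosomal mutation should survive the treatment.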